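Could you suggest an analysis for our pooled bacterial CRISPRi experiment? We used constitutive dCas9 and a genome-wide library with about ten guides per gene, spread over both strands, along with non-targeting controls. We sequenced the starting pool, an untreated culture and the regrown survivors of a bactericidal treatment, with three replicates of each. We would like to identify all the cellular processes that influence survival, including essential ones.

Most people would first discard the template-strand guides as inactive. That loses ribosomal genes, whose strong coding-strand guides drop out before treatment, while their template-strand guides persist as mild knockdowns.

Calculate log2(stressed/untreated) from frequencies, keeping the strands separate. Use coding-strand guides wherever two or more retain adequate untreated counts. For essential genes lacking them, score template-strand guides against your non-targeting controls, labeled as partial knockdowns. Plot these by functional class, expecting translation genes to shift toward tolerance. Flat results are inconclusive. Confirm protection with colony counts, since slow growth alone can mimic enrichment.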